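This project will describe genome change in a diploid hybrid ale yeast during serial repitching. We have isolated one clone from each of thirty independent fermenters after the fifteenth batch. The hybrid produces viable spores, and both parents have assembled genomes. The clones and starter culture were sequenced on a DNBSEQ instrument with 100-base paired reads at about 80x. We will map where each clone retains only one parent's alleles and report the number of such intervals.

Interval calling will use SNPs heterozygous in the starter and scorable in every isolate, with coverage inspected for missing segments or chromosomes. Our working requirement is ten successive markers homozygous for one parent, met before any intervals are joined. On this instrument, as on other short-read platforms, a misaligned set of reads can affect several adjacent genotypes. Accepting every two- or three-marker interval could therefore fill the map with changes that never happened.

The requirement derives from a single, different hybrid and may not transfer to our platform or caller. We will sporulate five isolates and sequence four sister spores from each. An interval is upheld by 4:0 inheritance and rejected by 2:2 or occasional 3:1 inheritance. We will plot rejected over tested intervals against marker count, and select the first count beyond all rejections. That minimum will govern all thirty isolates. With n independent qualifying intervals tested and none rejected, we will quote an approximate 95% upper error limit of 3/n.

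Smaller intervals will appear in an appendix without mechanistic labels, with any confirmed by spores or Sanger reads tallied separately. Main totals will be described as conservative and shown across several minimums.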